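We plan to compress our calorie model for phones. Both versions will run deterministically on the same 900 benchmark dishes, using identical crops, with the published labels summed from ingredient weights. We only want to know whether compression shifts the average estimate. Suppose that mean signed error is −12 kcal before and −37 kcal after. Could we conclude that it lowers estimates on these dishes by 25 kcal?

Best answer: Most people would ask about variation between runs, but yours are deterministic. What caught my eye is that you're scoring against totals of recorded parts, where a single oversized entry can masquerade as prediction error. An inflated ingredient weight makes a calorie model look imprecise and biased low. Claims about accuracy therefore need audited labels, with original and corrected results shown together.

To mislead you, however, the label has to remain in the quantity you interpret. For each dish, you have (compressed prediction − label) − (full prediction − label), and the label cancels exactly. Bad weights may well be contributing to both −12 and −37, but they contribute equally.

So yes, compression would have lowered the average estimate by 25 kcal. Use the published labels as they stand, and report that paired shift, which no label correction could alter.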